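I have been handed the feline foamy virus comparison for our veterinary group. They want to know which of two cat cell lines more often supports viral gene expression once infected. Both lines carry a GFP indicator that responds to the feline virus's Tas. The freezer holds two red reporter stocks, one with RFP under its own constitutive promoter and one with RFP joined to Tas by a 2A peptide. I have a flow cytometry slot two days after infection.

I should use the constitutive stock and budget for only about one red cell in ten being green. My instinct says at least half, but Tas depends on a weak internal promoter, and an independent cassette can glow from a genome that is silent or broken. The 2A stock would give tidy overlap in both lines simply because failed infections would never turn red. Those failures are what I have been asked to count.

I am borrowing that tenth from thin evidence in human cells, so it may not hold for cats. My first job is a low-multiplicity pilot in each line to get the red fraction f and the green share of red cells p.

Then I can set acquisition at N = k/(f × p). If I want k = 300 double positives and f is 0.03, I need 100,000 cells at p = 0.1. The relative standard error, sqrt((1 − p)/k), would be about 5.5%. A restrictive line with p = 0.01 would need a million cells, so each line gets its own target.

I will tabulate red titer beside green share. If one line represses the internal promoter, I expect the larger difference in share. With the 2A stock, I would have to look for it in titer.

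I also need three controls. A poor indicator could mimic restriction, so both lines get an unrelated vector making linked RFP and feline Tas constitutively. Most red cells should go green, though that Tas dose may be generous. To separate integration from expression, I will count resistant colonies from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control. To rule out spread, I will add that inhibitor at 24 hours and look for an unchanged 48-hour readout.

Without reactivation, I cannot tell latency from damaged genomes or cassette effects, so my label will be "RFP-only."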